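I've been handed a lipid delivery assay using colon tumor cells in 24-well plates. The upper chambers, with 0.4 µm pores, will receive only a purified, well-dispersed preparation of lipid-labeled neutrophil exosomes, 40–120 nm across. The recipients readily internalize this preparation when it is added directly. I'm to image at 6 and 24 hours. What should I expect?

The label must cross a porous layer before I can see uptake. Such layers can make a supply look absent by stopping it on the way. With living neutrophils above, an insert can miss transfer that their unfiltered medium reveals, possibly because some lipid leaves in large vesicles or droplets.

But size exclusion needs something too big for the holes. My largest particles are less than a third of the pore diameter, and there are no donor cells up there to shed bigger ones. The carrier is already known, and it fits.

So I expect recipient fluorescence, probably building more slowly than after direct addition because the exosomes have to diffuse down. I'll use the 0.4 µm inserts as written and image at both times.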